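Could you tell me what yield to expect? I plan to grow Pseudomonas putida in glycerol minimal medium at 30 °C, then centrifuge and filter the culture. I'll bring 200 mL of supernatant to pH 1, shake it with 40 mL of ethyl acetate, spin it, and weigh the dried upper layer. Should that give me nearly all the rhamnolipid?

Most people would worry about charged product staying in the water, but at pH 1 it is thoroughly protonated. I'd question the assumption that whatever leaves one place arrives where you collect it. When there is a third destination, totals come out low. In long migration assays, for instance, some cells cross a membrane and then fall off, so counting its underside misses them.

Your third destination is the interphase between the liquids, which is heavy at pH 1 and probably traps product in protein. Expect perhaps a quarter to two-thirds in the solvent, even with over 98% gone from the water. Your culture would seem less productive than it is.

Aim for pH 3.0, where this layer is slight in minimal medium, since both more and less acid can cost product. Reverse any overshoot with NaOH before adding solvent. Then use HPLC and measured volumes to compare the amount in the organic phase with the amount you started with.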